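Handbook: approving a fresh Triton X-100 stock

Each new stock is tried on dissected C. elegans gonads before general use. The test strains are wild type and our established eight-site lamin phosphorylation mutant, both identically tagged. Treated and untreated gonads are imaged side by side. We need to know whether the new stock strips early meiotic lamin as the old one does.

Extraction can overlook partial mutants, which need rim-to-interior ratios from unextracted gonads. Here both strains are characterized and detergent performance is the question, so extraction suffices.

1. Run both stocks at 0.5% in PBS for five minutes, so that exposure matches.
2. Fix in 2% formaldehyde for ten minutes, wash, and image within a day to limit deterioration.
3. Express meiotic rim intensity as a percentage of mitotic intensity within each gonad to control for brightness.
4. Approve the stock if wild type loses signal and the mutant retains it as before, confirming selective extraction.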